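Tracer injections are meant to sort developing cortical neurons by where their axons go. Small injections into the descending pathway miss the earliest-born cells, so calling every unlabelled neuron forebrain-projecting misfiles that group. Tracing by a second route exposes the gap.

Premixed plasmids are meant to give cultured cells several genes together. For unknown reasons, many cells expressing one fail to express the rest, and a single marker overcounts successes. The mechanisms differ, but both methods reach fewer cells than assumed.

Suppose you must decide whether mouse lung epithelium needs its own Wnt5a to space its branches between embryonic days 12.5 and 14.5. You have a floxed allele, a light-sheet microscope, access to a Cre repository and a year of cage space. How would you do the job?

Any tissue-specific deletion also depends on reaching a whole population, and missed members hide its contribution.

| Parallel | Lung |
|---|---|
| Untraced neurons | Undeleted cells |
| Single plasmid marker | Cre reporter |
| Second tracing route | Independent driver |

Unlike untraced neurons, undeleted cells can also supply their neighbours, so a needed gene may look unnecessary.

The standard early driver, Shh-Cre, can miss a Wnt5a phenotype that the later Sox9-Cre reveals, probably by deleting incompletely. Evidence across labs is mixed, so run both, with Cre-only controls, and probe the floxed exon cell by cell at each stage. Score branches formed after each driver starts, and exclude Sox9-Cre effects in cartilage precursors. Reserve "dispensable" for verified, near-complete loss, and otherwise name the genotype and stages in which no defect appeared.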